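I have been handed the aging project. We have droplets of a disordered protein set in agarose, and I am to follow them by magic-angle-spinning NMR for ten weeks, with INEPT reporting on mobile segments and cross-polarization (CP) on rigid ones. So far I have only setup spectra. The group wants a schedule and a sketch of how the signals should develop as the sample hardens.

Ten weeks is long enough for the liquid itself to change. Droplets can grow a solid shell while the protein inside probably tumbles faster, so more magnetization survives the INEPT delays. If I sketch a decay mirroring CP, I could have the direction wrong.

I need two curves. CP should show solid within hours, climb and level off. INEPT may dip by about a tenth over two days, then strengthen and sharpen over weeks, even after CP flattens.

I will record both straight after packing, repeatedly for two days, and onward to week ten, allowing roughly 10% uncertainty between sessions. I also want linewidths and both transverse relaxation times. Dividing INEPT area by exp(−tH/T2H − tC/T2C), with tH and tC the total proton and carbon delays, will show whether relaxation explains any gain. Parallel samples will let me run supernatant gels for cleavage or dissolution and confirm that droplets remain.

The evidence comes from one construct, and other labs' results are mixed, so my sketch stays provisional until I have checked it against our spectra.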